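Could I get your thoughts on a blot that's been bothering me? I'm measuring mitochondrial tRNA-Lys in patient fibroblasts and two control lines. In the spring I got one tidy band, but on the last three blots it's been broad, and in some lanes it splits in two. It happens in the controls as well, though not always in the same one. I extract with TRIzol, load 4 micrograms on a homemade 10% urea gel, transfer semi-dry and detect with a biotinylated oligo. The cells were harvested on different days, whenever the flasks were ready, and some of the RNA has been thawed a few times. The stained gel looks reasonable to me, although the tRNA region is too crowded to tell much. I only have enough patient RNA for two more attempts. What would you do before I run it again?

I'd deacylate the RNA. My best bet is a variable mixture of charged and uncharged tRNA, since TRIzol preserves the attached lysine, which is then lost unevenly with handling. Troubleshoot on control RNA only.

1. Incubate a sample that split in 100 mM Tris, pH 9, at 37 °C for 30 minutes, precipitate, and run it beside untreated RNA. Collapse into the lower band confirms charging.
2. Use fresh urea, acrylamide and formamide, pre-run the gel warm, flush the wells and heat the samples. If both lanes sharpen, incomplete denaturation or the gel was responsible.
3. Include a fresh prep. If only that is tidy, suspect damaged ends and re-extract where possible.

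Once controls look right, treat the patient RNA identically. In future, harvest at matched confluence and freeze single-use aliquots.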